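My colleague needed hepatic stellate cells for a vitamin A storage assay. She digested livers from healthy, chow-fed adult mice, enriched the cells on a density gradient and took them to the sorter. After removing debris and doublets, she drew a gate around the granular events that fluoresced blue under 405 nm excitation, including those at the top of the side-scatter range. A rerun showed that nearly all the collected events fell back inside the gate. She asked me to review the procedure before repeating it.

Her gate is appropriate, and she can use it again.

The most granular events become a concern when sorting hypertrophied stellate cells from fatty, fibrotic liver. Those cells have droplets that fluoresce green as well as blue, and the ones with the highest side scatter mostly come out opaque, with fluorescence spread through the cytoplasm. That sort needs an upper scatter limit and collection of the medium band.

Her animals were healthy and on ordinary chow. She is collecting quiescent cells, whose droplets fluoresce only blue, so the green-bright hypertrophied population that calls for the limit is not her target. Borrowing that limit would discard droplet-rich cells without an established benefit, and requiring green fluorescence would miss the cells she wants.

She should proceed in the usual way:

1. Keep the enriched suspension cold, and filter it just before sorting to remove clumps.
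2. Use a 100 µm nozzle at the facility's normal low pressure, so that the cells are handled gently.
3. Exclude debris on forward and side scatter, and remove doublets using pulse shape. This reduces the chance of collecting another cell attached to a stellate cell.
4. Plot blue fluorescence under 405 nm excitation, and set its threshold above the non-fluorescent cells in the preparation.
5. Collect the blue-positive singlets, including the highly granular ones. Keep illumination brief afterwards, because retinoid fluorescence fades quickly.
6. Rerun a small aliquot for purity, and look at another under the microscope, as after any primary-cell sort. She should expect distinct refractile droplets that fluoresce blue.
7. Count the recovered cells and use that count to set up the assay, since the sorter's event total does not allow for losses.

Nothing in her account calls for a narrower scatter gate. The vitamin A assay can go ahead as planned.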